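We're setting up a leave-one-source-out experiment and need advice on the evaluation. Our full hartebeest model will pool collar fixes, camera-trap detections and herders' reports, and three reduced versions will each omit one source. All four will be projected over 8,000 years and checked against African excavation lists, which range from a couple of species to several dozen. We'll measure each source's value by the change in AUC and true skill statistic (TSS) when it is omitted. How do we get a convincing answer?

Most people would begin by throwing out the short excavation lists, hoping that cleaner absences will improve discrimination. With hartebeest and Holocene African faunas, that lowers AUC, TSS and specificity, while sensitivity and precision tend to climb. Your four versions are models trained on different datasets, and such differences persist through filtering, so use it to test your contrasts.

1. Give each version the threshold that maximises sensitivity plus specificity on modern records. Project it and lock the maps.
2. Match each excavated fauna to all time slices its dates overlap, and score the four versions on the entire collection.
3. Require two species per site, then three, and continue to somewhere between five and ten, as site numbers allow.
4. At every level, subtract each reduced version's score from the full model's score on identical sites. Subtracting across levels would confuse losing test sites with losing a training source.
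5. Tabulate scores, contrasts, site counts and prevalence, starting with the unfiltered collection.

Call a source valuable when omitting it worsens performance across that series, even if all four versions score lower at the strict end.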